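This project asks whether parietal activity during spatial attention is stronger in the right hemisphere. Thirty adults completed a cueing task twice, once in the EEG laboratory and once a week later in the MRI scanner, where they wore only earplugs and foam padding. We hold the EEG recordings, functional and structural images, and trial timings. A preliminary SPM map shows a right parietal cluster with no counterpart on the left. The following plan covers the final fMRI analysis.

When EEG is recorded inside the scanner, the equipment can darken nearby cortex enough for SPM's default intensity mask to exclude it. A missing cluster may then represent untested tissue, and coverage has to be restored before interpretation. Our participants had their EEG on a different day and wore none of that equipment during imaging. That cause is absent, so we will use the standard analysis with default masking and no added intensity correction.

1. We will realign the functional images, coregister them with each structural scan, normalise them to standard space, and smooth them. Routine quality control will cover movement, registration and brain coverage.
2. Each first-level model will contain attention cues, neutral cues, targets and error trials, convolved with the canonical haemodynamic response. We will include the six movement parameters and use the default 128-second high-pass filter.
3. We will calculate the contrast of attention cues against neutral cues for each participant.
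4. These contrast images will enter a one-sample t test, with family-wise error controlled at 0.05 across the brain.
5. We will define homologous left and right parietal regions from an anatomical atlas, independently of the preliminary cluster, and extract each participant's mean contrast estimate from both.
6. We will compare the two sides with a paired t test and report the mean difference with its 95% confidence interval. This is the primary test, because significance on one side and its absence on the other does not itself establish a difference.

If the right estimate is reliably larger, we will conclude that the response is right-lateralised for this task. Otherwise, we will report that lateralisation was not established. An empty left parietal area on the final map will receive the ordinary interpretation, which is that any effect there did not reach the statistical threshold.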